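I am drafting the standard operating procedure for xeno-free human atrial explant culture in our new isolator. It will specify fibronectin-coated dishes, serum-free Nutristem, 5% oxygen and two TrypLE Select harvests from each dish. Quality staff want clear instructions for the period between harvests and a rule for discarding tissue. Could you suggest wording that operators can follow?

A hasty procedure saying "refeed, then discard if bare" would throw away productive tissue. In this system, yields collapse after a normal first harvest even though cells can still be emerging, probably because the enzyme strips the coating.

Write this instead: "Immediately after the first collection, recoat the culture surface with 10 µg/mL fibronectin in saline for 30 minutes. Replace with complete serum-free medium and resume culture. If aggregates or bare plastic are seen, suspect poor adhesion before discarding explants."

Recoating gives a robust second harvest, so make it a required step.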